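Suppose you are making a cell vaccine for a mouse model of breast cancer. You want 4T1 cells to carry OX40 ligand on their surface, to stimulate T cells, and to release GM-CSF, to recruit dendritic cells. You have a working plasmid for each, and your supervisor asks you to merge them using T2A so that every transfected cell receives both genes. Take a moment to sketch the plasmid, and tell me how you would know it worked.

Most of you will have drawn GM-CSF first and proposed an ELISA. I can see why. T2A leaves around twenty amino acids on whatever precedes it, and OX40 ligand is a type II protein, with its receptor-binding C-terminus outside the cell. You wanted to keep that end clean.

But with that layout, you risk having almost no ligand on the surface. And the cytokine can keep coming out as usual, so your ELISA tells you all is well. Nobody knows the cause. Perhaps the first signal peptide ties the ribosome to the translocon, and the next protein cannot leave its N-terminus in the cytosol where it belongs.

So lead with the ligand and live with the tail. Write down Kozak, then the entire ligand. Its signal anchor stays, its stop codon goes, and you add no signal peptide. Next write T2A, then GM-CSF with its own signal peptide, then the stop. Had you chosen single-chain IL-12, you would keep the leader on p40 and leave it off p35.

How sure are we? The evidence is thin, and it concerns 4-1BBL with IL-12, so for your pair this is a starting hypothesis. Clone both orders. Use the two original plasmids together as your benchmark, and give every well the same total mass of DNA. Two days later, run the medium in an ELISA and put intact, stained cells through the cytometer. If either product has gone missing, that order is out.

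Finally, culture the cells with immune cells and measure the response. It may be weaker than your benchmark even with good expression, possibly because of that tail. In that case, blot for uncleaved protein. Do not throw away a well-expressed construct on the co-culture alone, because it may still be useful in the animal. What you cannot use is a ligand that never reaches the surface.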